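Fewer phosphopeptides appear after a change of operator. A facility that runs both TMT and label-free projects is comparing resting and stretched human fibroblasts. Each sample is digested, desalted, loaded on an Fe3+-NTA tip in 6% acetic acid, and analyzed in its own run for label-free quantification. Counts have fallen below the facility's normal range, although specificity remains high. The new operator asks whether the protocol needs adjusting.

Begin by establishing what was on the peptides when they met the resin. An established loading buffer becomes suspect when TMT is attached before enrichment, because tagged phosphopeptides can escape capture under conditions that retain untagged ones. On Fe3+-NTA, that calls for 0.5% acetic acid at roughly pH 3 and a recovery measurement on a tagged sample.

These fibroblast peptides carry no tags, so that explanation does not apply. Keep the 6% acetic acid and work through the routine checks.

1. Inject the facility's quality control standard to confirm that the chromatography and spectrometer are performing normally.
2. Measure the peptide amount after desalting to confirm that the intended input reached each tip.
3. Remake the buffers to the existing recipes, and use freshly charged tips.
4. Watch the loading speed, elution and final desalting for departures from the written procedure.
5. Enrich a familiar unlabeled digest and compare it with past records.

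Once that reference digest returns to its normal range, repeat the fibroblast samples with the standard protocol.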